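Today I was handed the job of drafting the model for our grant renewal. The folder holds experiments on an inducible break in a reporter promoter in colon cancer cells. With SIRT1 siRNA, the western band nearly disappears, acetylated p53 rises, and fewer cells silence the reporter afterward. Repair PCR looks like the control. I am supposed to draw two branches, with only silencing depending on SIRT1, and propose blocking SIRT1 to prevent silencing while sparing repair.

The proposal rests on the arrow I would leave out, from SIRT1 to repair. Do I know that these breaks were repaired without it? I have two whole-cell readouts and nothing from the site. One break might draw all it needs from the remaining pool.

It is tempting to treat reduced silencing as proof that depletion was sufficient. But silencing could need plenty of SIRT1 while repair needs very little. In that case, a thorough block would damage the process we are promising to spare. I have to judge the two outcomes separately.

Here is what I will request.

1. We need chromatin from before induction, its end, and about 4, 16 and 24 hours later, with westerns and repair PCR from the same material. Identically transfected non-targeting cells will set the final schedule. I want the late samples because delayed recruitment would look like absence early on.

2. We will immunoprecipitate SIRT1, its substrate mark H4K16ac, total histone and an IgG control, using matching antibodies across groups. Primers go beside the cut, to include broken DNA, and at a distant locus.

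3. I will convert to percent input, subtract IgG, and divide knockdown SIRT1 by control SIRT1 at each time when the control is clearly above background.

4. I will check for comparable cutting, identify recruitment against uncut cells, and normalize H4K16ac to histone.

5. I will plot occupancy and acetylation together. Background occupancy with persistently high acetylation and normal repair would justify two branches. Late SIRT1 with falling acetylation would suggest residual activity, though it would not prove that SIRT1 drove repair.

For now, the repair arrow gets a question mark, and the legend will say that repair was unchanged at the depletion achieved and the requirement is unresolved. If SIRT1 still arrives, our first aim becomes a degron or catalytic inhibitor experiment with these same checks. The promise to spare repair has to wait for that answer.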